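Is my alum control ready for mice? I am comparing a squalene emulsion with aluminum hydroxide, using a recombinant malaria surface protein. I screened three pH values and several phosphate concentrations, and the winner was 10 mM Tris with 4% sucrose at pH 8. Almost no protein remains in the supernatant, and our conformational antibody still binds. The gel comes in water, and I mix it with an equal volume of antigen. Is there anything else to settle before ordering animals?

Add NaCl to 140 mM in the final mixture. Alum can bind nearly everything in low-salt buffer and still immunize poorly, which would flatter your emulsion. Your screen could not reveal that.

Ionic strength is I = ½Σcz², summing each ion's concentration times its squared charge. Your Tris supplies about 5 mM, sucrose supplies nothing, and adding the gel halves the total. With equal volumes, you need 280 mM NaCl in the antigen solution.

Recheck adsorption and antibody binding afterward. About three quarters bound is acceptable, whereas under a fifth is a warning. Keep mixing and holding times fixed, and check that batches settle alike.

Then let the mice choose between Tris–NaCl and PBS, bearing in mind that phosphate competes for the gel. Hold aluminum constant, use three antigen doses spanning a hundredfold range, include antigen alone, and measure antibodies after each injection. If you can afford only one alum formulation, take Tris–NaCl.

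Evidence for the salt effect is narrow, so keep a low-salt arm if you want to confirm it for your protein.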